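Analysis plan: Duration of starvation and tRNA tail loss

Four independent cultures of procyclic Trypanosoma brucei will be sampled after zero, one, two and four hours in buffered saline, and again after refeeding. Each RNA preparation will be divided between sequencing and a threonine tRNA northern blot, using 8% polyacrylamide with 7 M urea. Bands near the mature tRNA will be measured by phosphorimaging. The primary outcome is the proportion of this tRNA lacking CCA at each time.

Band identity will rest on 3′-end testing. We expect the CCA-less species above the intact one, despite its three-nucleotide deficit, so scoring the faster band as trimmed would invert the outcome.

Deacylated aliquots will be run with and without treatment by CCA-adding enzyme. A band will qualify as trimmed if treatment moves it to the mature position, including downward, and if it rises with tailless reads and recedes on refeeding. We will then compute trimmed / (trimmed + intact), excluding tRNA halves. If these checks disagree, the bands will remain unassigned and no fraction will be reported.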